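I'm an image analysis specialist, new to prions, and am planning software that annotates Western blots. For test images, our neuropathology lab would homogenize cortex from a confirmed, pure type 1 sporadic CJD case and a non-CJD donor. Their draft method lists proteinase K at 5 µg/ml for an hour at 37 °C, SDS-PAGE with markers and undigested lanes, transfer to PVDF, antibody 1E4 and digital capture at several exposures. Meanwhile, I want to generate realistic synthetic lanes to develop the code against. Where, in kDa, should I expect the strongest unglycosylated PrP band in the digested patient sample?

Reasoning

The textbook position is 21 kDa. Proteinase K trims type 1 prion protein mainly to around residue 82, whereas type 2 is trimmed to around residue 97 and runs at 19 kDa. A confirmed pure case makes ordinary mixed typing an unlikely complication.

For a lower band to dominate anyway, detection would have to favour a minor, shorter fragment. That is plausible with 1E4. Its epitope lies at roughly residues 97 to 108 and is recognized much better when the sequence just upstream has been removed. It therefore favours fragments resembling type 2 and detects the longer type 1 fragment relatively poorly. The darkest band need not be the most abundant species.

Digestion then becomes important. At 5 µg/ml, the enzyme is well below the 50 to 100 µg/ml commonly used for typing. Mild treatment could leave longer, incompletely trimmed products, but 1E4 should see those weakly. It could also spare shorter fragments from less resistant PrP that routine digestion would destroy, and those could stain disproportionately well. A pure type 1 classification under standard conditions does not exclude them. Transfer to PVDF is unlikely to discriminate much between such similar sizes, and multiple exposures take care of saturation.

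On balance, expect the strongest unglycosylated band at about 19 to 20 kDa, with a weaker component near 21 kDa. This is a moderately confident inference from the antibody and the mild digestion together. Centre the synthetic band near 19.5 kDa, but keep the two intensities adjustable until a real blot is available, and do not let the software assign type 2 from that position alone.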